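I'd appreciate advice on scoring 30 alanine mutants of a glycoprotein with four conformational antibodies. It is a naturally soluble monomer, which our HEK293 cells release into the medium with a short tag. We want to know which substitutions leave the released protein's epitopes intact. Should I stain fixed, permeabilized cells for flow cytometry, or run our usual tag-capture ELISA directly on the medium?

The choice of format matters when preparing a sample changes how the molecule is presented. With membrane glycoproteins, ELISA after detergent extraction and lectin capture can pass mutants that look misfolded in cells. The mechanism is unknown, but the risk lies in letting extracted protein stand in for a membrane-associated form.

Your protein has no such form, and it will meet neither detergent nor lectin. The medium holds the very molecules you are asking about, while cell staining would report on those that haven't been released, including some still folding.

Use the ELISA. Match antigen inputs, titrate against wild type into the linear range, subtract the signal from mock medium, and report each antibody's binding as a percentage of wild type.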